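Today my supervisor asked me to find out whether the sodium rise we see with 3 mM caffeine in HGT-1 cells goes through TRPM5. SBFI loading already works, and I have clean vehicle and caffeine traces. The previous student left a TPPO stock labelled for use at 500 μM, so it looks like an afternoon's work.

That dose would fool me. Alone it roughly matches caffeine's signal, and together they roughly double it, despite caffeine's response depending largely on TRPM5. Nicotine shifts the baseline too, and the TRPM4 blocker 9-phenanthrol interferes with SBFI optically.

I'll knock TRPM5 down, confirm by qPCR, and include mock and non-targeting cells. Each group's response is R(caffeine)/R(vehicle) − 1, using 30-minute ratios, and inhibition is 1 − response(knockdown)/response(control). A repeatable drop implicates TRPM5. Less TPPO might be usable, but I'd test it alone first.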